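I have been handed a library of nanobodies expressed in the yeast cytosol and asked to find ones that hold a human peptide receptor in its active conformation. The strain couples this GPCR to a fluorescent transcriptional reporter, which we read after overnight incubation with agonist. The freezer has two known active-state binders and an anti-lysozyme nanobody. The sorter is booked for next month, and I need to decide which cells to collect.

My first thought is to take dim cells, since these binders occupy the G protein pocket. But they will be present while the receptor is being made, and human receptors often reach the yeast surface poorly. A stabilizer could help more get there. Below reporter saturation, I can estimate:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

If delivery wins, agonist-driven output can rise twofold to more than tenfold with no basal increase, and a dim gate would discard my best clones. Other pairs really do inhibit, so I have to measure the direction.

1. I will put both known binders and the anti-lysozyme control in the library format and titrate agonist. At zero and maximal agonist separately, I will calculate (binder − background)/(control − background).
2. Those ratios will set my gate. Enhancement means collecting the bright tail with agonist, cutting where benchmark cells are most enriched over controls, then loosening enough to keep twofold enhancers. Inhibition means collecting dim cells. If the benchmarks prove unusable, I will keep both tails separately.
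3. I will counter-sort enhancers without agonist, keeping cells at control baseline to remove constitutive activators.
4. I will retransform clones and require reproducibly higher maximal output with unchanged basal output, starting at about twofold and adjusting for control scatter.
5. I will measure surface receptor with and without nanobody, using a small luciferase fragment on its extracellular end and the complementary fragment anchored in the periplasm. Surface gains should track signaling gains, and the control should do nothing.
6. I will check specificity with an unrelated receptor and conformational preference with an agonist-affinity shift, because brightness proves neither.

I should remember that the evidence for enhancement is narrow, chaperoning rests on correlation, and this sorting scheme is untested on libraries. Any new construct gets a new titration.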